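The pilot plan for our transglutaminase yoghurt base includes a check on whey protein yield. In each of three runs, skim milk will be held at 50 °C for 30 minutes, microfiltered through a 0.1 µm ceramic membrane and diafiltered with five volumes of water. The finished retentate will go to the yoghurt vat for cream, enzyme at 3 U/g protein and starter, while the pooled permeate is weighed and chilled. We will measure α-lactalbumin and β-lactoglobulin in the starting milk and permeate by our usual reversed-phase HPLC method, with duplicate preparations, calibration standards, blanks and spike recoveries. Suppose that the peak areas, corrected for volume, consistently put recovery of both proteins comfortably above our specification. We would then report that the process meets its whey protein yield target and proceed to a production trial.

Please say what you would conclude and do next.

The yield claim rests on whether the permeate peaks represent whey protein that really crossed the membrane. Transglutaminase could cross-link whey proteins as well as casein and alter their peaks, but it enters only the finished retentate, after the permeate has been separated. The same goes for the cream, which brings protein of its own, and the starter, which brings acid and proteases. None of them reaches either measured sample.

The warm hold deserves a thought, because denaturation could lower the measurable whey protein in the milk and flatter the recovery. However, 30 minutes at 50 °C is too mild to denature much of either protein. Warmth can also support microbial growth, but any resulting breakdown in the permeate would tend to lower recovery, and the pool is chilled.

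Diafiltration water removes calcium and salts along with whey protein, so it could loosen the micelles and let some casein through. That is mainly a question of permeate purity. It would inflate yield only if casein eluted under the whey peaks, which seems unlikely with an established method that already separates them in milk, where casein is far more abundant. The water also dilutes the permeate severalfold, but both proteins should remain readily measurable. Standards and spikes cover response and matrix effects, while weighing the whole pool avoids relying on nominal volumes or a sample from one moment in the run.

I would conclude with good confidence that the pilot process meets its whey protein yield target, given a comfortable margin for both proteins in all three runs. Report that result and proceed to the production trial as planned.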